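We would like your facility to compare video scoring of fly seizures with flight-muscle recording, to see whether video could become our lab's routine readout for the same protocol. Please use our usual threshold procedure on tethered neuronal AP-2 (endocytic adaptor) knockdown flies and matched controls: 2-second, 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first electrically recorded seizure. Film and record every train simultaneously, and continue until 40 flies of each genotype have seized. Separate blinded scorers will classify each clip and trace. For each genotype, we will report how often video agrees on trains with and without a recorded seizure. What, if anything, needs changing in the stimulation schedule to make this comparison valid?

Your stopping rule means that each fly's seizure comes on its last and strongest train, so trains with and without seizures differ in voltage and stimulation history. Stronger shocks could produce movements that mimic or obscure a seizure on video. However, video would face those same conditions in routine use, so any resulting errors belong in the comparison. Randomising voltages or continuing after a seizure would test a different protocol.

The two readouts might also perform differently in the knockdowns. Impaired vesicle recycling could weaken transmission after 400 pulses, leaving a recorded seizure with little visible movement. Simultaneous recording and separate results for each genotype would expose that disagreement. A central seizure that never reached the muscles could escape both methods, but your question is whether video can replace the muscle recording, which already has that limit.

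Different thresholds would give the genotypes different numbers of seizure-free trains. That would distort a single overall agreement figure, but you are reporting trains with and without seizures separately. Forty seizures per genotype also gives useful precision: detecting all 40 would put the lower 95% confidence limit near 91%, while detecting 36 would give an interval of roughly 76% to 97%.

Finally, the stopping rule could give away the answer. A scorer who watches a fly's clips in order can guess that the last contains the seizure, even without seeing the trace. Your blinding may already cover this, and it only affects how the clips are presented.

Nothing in the stimulation schedule needs changing. We would run it as written, giving the scorer individually coded clips in shuffled order.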